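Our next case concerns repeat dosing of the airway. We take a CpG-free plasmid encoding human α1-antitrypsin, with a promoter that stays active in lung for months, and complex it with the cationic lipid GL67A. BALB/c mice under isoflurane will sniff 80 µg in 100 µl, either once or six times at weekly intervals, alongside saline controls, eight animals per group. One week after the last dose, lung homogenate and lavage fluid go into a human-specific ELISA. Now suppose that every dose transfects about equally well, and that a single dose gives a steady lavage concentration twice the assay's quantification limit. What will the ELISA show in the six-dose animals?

We expect the six-dose animals to have roughly six times the single-dose concentration of human α1-antitrypsin in lavage fluid, or about twelve times the quantification limit. Lung homogenates should show a similar rise, while the saline controls stay at background.

The reason is that the doses add up. At harvest the first dose is only six weeks old, and the promoter stays active for months, so that dose is still contributing alongside the other five. The lack of CpG motifs limits inflammation, and the lipid complex has no viral coat to attract neutralising antibodies. Some loss of plasmid and transfected cells may leave us a little short of sixfold.

We might wonder whether the modest single-dose reading means that this plasmid transfects unusually poorly. That would matter if we were judging the best that GL67A can achieve, but here both groups receive the same complexes, so efficiency scales both readings alike. Since one dose is already quantifiable, we should see a clear increase with six.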